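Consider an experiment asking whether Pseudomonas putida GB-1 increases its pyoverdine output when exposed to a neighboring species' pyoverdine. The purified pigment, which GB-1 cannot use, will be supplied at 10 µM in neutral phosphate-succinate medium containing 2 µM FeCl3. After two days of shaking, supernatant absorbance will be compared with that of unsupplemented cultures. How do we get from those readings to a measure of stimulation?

The significant detail is that GB-1 cannot use the added pyoverdine. To see why it matters, start with what produces the reading.

The supernatant contains the pigment supplied, S, and the pigment made by the cells, P. With both in µM, a 1 cm path and an extinction coefficient of 19,000 M⁻¹ cm⁻¹, A400 = 0.019 × (S + P). It follows that P = A400/0.019 − S. Stimulation is the difference D = P(treated) − P(control).

The control term is substantial, because 2 µM FeCl3 induces synthesis in this strain and medium. That causes trouble when the supplement is the strain's own pyoverdine. Treated cultures then finish below the ferric control, D is negative, and it takes a fresh FeSO4 baseline to expose the stimulation. A foreign pyoverdine that the cells cannot use gives them no iron, and it raises synthesis even above the ferric control. The planned comparison therefore measures what is wanted, and the procedure follows directly.

1. Soak glassware in acid for at least two days and rinse it 6–7 times with ultrapure water.
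2. Make pH 7 medium with 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid per liter.
3. Set S to 0 or 10 µM in triplicate 5 mL portions, then add FeCl3 to 2 µM.
4. Disperse a loopful of cells in 1 mL of medium and give each portion 10 µL.
5. Shake for two days at room temperature and 150 rpm.
6. Spin at 13,000 g for 5 minutes and measure supernatant A400.

Substituting the mean readings gives D = [A400(treated) − A400(control)]/0.019 − 10, which should be positive. Keep the 2 µM FeCl3 control and report D as the extra pyoverdine made in response to the foreign pigment.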